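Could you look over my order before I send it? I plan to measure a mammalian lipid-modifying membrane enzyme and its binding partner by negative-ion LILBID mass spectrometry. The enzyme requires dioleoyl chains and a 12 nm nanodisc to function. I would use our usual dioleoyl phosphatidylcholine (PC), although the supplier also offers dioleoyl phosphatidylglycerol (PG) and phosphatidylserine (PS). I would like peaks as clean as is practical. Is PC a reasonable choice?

Yes, it is. Defaulting to PC costs you resolution when a spectrum is crowded and the protein could tolerate dimyristoyl PG. In empty discs, that lipid leaves about half as many molecules on the scaffold as dimyristoyl PC, which makes the peaks narrower.

Your enzyme requires dioleoyl chains in a 12 nm disc, however. Under those conditions, PC, PG and PS all leave about 20 lipids per scaffold monomer, as judged from empty-disc peak widths. Changing the headgroup gives you no advantage in retention, and you would have to validate the enzyme in a new membrane.

Assemble the discs as usual and check their homogeneity by size exclusion. Run an empty control at 30–50 µM in 50 mM ammonium acetate, pH 6.8, increasing the laser energy until scaffold monomers with resolved adducts appear. Hold that energy across samples, and remake the discs if you see scaffold trimers or tetramers. Confirm enzyme activity and oligomeric state as you normally would. Send the order for dioleoyl PC.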